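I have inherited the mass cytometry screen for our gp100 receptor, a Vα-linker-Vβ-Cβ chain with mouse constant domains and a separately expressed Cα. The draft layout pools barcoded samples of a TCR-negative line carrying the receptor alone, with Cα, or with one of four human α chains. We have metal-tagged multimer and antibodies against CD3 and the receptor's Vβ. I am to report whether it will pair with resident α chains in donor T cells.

Changing the detector doesn't change how chains assemble. In this layout each α has only our receptor to pair with, so I expect nearly all four to look bad. A donor cell also contains β, which captures α, and our Cα, which competes for the receptor.

I therefore need extra barcodes for each α with full-length β, with Cα, and with both. The β must be nonparental and from another Vβ family. CD3 will then count ordinary receptors too, so I'll read mispairing from our own Vβ, only in samples without Cα. With Cα present, multimer will show how much binding survives.

I also want to distinguish borrowing a constant domain from replacing Vα, which could create new specificities. I'll make a CDR3α point mutant, verify that with Cα it is displayed but binds no multimer, and run it through the same layout, adding the parental α to the panel. Restored binding means replacement.

I'll flag only signals that withstand competition and exceed replicate scatter, then check them in primary T cells, since no cutoff is established.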